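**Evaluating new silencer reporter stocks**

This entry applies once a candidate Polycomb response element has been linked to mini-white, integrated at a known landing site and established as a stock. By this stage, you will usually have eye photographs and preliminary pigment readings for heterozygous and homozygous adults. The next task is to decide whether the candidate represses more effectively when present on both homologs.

Homozygote pigment results from the reporter's own gain with a second copy, reduced by any pairing-sensitive silencing (PSS). That gain varies by site and can greatly exceed twofold, so even a silenced line may double.

1. **Establish the empty reporter at the same site.** Its gain cannot be reliably predicted, and PSS cannot be quantified without it.
2. **Assay both zygosities of both stocks.** Match age and sex for comparability, and pool 30 to 50 heads to detect weak pigment.
3. **Compute (candidate heterozygote / candidate homozygote) / (empty heterozygote / empty homozygote).** This cancels the reporter's gain. Include all four uncertainties, especially near background, and call PSS when the result clearly exceeds 1.
4. **Report every pigment value and the empty/candidate ratio for each zygosity.** Either genotype can drive the score.
5. **Introduce a Polycomb mutation into both stocks, including transgene homozygotes.** Only the candidate should darken if Polycomb is responsible.
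6. **Repeat with controls at other sites.** One negative does not exclude activity, and even positives describe only the eye reporter.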